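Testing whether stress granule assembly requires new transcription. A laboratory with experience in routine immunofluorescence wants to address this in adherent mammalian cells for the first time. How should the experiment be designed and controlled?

Block transcription shortly before an acute stress, confirm that the block worked, and compare granule formation with vehicle. Arsenite granules assemble from existing mRNA and protein, yet actinomycin D pretreatment of about 90 minutes or more can suppress them, possibly because RNA-binding proteins leave the nucleus and keep free mRNA soluble. Granule loss alone therefore does not prove a requirement.

Seed U2OS or HeLa cells on coverslips to reach 60 to 70% confluence. Pretreat with actinomycin D at 5 µg/mL for 30 minutes or, separately, triptolide at 1 µM for an hour. Agreement argues against drug-specific artifacts, though both may relocate proteins. Keep the inhibitors present and add 0.5 mM sodium arsenite. Fix at 15, 30 and 60 minutes to catch delayed assembly, using 4% paraformaldehyde for 15 minutes, then permeabilize with 0.2% Triton X-100.

Stain for G3BP1 and eIF3b, with DAPI. Avoid scoring granules with TIA-1 or HuR, which relocate when transcription stops.

Include these controls:

- Matched DMSO, with and without arsenite, defines the normal response and baseline.
- Each inhibitor alone reveals effects on morphology and marker distribution.
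- HuR staining, with and without arsenite, indicates relocation if its nuclear to cytoplasmic intensity ratio falls below vehicle.
- Parallel coverslips given 1 mM 5-ethynyl uridine for 30 to 60 minutes after pretreatment verify the block by click labeling. Use unstressed cells, since arsenite itself reduces transcription. Nucleolar signal may persist with triptolide.
- Cycloheximide at 50 µg/mL, added with arsenite, should prevent genuine stress granules by trapping mRNA in polysomes.

Pilot the arsenite dose first and include a submaximal one, often 100 to 200 µM, because saturation can hide partial dependence. Score at least 100 cells per condition, blinded and at fixed imaging settings, for percentage positive, granule number and area. Run three independent experiments and treat those as your replicates.

Normal granules despite a verified block mean new transcription is unnecessary for that stress. If either drug reduces assembly, check viability, eIF2α phosphorylation and cytoplasmic mRNA by oligo(dT) FISH, then seek a dose and time that block transcription without moving HuR. Keep pretreatment short, as several hours of inhibition also depletes mRNA. To test reversibility, use 100 µM DRB, which washes out readily.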